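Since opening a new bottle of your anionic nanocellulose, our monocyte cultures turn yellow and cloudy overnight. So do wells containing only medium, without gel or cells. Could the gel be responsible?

The gel is unlikely to be the source, because wells that never received it are also affected. Medium turning yellow and cloudy overnight almost certainly means microbial contamination, usually bacterial. Look at a medium-only well at 400x for small rods or cocci, or budding yeast.

These are the sources I'd consider, likeliest first:

- The complete medium or one of its ingredients, such as serum or a supplement, is contaminated. Replace it using unopened stocks, since refiltering leaves endotoxin that activates monocytes.
- Something used during plating is spreading it, such as PBS, tips, reservoirs or a pipette. Use fresh consumables and filter tips, and clean the pipettes and cabinet.
- The water bath or incubator is contaminated. Clean both and replace their water.

The gel could be involved indirectly if a pipette went from that bottle into your medium, or if wells splashed into each other, so set it aside until tested.

To find the source, incubate separate capped tubes at 37 °C containing your current complete medium, fresh medium alone, fresh medium with each supplement, and fresh medium with a little gel. Use antibiotic-free fresh medium and a new tip for each tube. Also plate some fresh medium by your usual routine. Check at 24 and 48 hours, and keep anything clear for a week. Nanocellulose is hazy itself, so judge that tube by colour change and by streaking a sample on tryptic soy agar.

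If the current medium turns while the gel sample stays clean, replace the medium and any positive supplement, then carry on. If only the plate turns, look at handling and the incubator. If the gel sample grows anything while fresh medium stays clear, stop using the bottle and send us the lot number, opening date and results, so we can investigate.

Discard the affected cultures, as antibiotics won't undo their activation. Before committing more monocytes, confirm that a cell-free plate stays clear for 48 hours.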